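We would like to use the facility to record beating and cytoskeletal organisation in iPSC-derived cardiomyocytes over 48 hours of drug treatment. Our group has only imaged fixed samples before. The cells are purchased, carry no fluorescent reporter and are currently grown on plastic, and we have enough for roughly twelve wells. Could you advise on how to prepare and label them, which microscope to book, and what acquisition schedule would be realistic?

I would book an inverted widefield with a fast camera, autofocus and 37°C, CO2 and humidity control. Record beating without labels, then fix at 48 hours and examine the cytoskeleton by confocal.

Replate into a 96-well imaging plate with a polymer coverslip bottom, using the supplier's coating and density, typically fibronectin and around 50,000 cells per well. Check first that they tolerate replating, and allow about a week for regular beating. Otherwise, record beating on the existing plastic. Fill surrounding wells with PBS to limit evaporation.

Use two wells for a pilot, leaving three each for vehicle and two doses, plus a spare. Record 20-second phase contrast movies at 10x or 20x and 50 to 100 frames per second, in two fields per well. Image at baseline and 1, 6, 24 and 48 hours, allowing 30 minutes to settle after handling because beat rate is temperature sensitive. Expect a few hundred gigabytes, which you can analyse with MUSCLEMOTION in ImageJ.

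Finally, fix in 4% PFA for 15 minutes, permeabilise and stain with anti-alpha-actinin, phalloidin and DAPI.

If you need live structural changes, try 0.5 to 1 µM SiR-XActin in separate wells, imaged every few hours. It binds more weakly than SiR-actin, which stabilises actin and can distort cells even at 100 nM. Add it two hours ahead and include it in every medium change, since it washes out quickly. Cardiomyocytes may respond differently from other cells, so check labelling, shape and beating against unstained cells over 48 hours in your pilot. Omit verapamil, which is often supplied with such probes and suppresses contraction.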